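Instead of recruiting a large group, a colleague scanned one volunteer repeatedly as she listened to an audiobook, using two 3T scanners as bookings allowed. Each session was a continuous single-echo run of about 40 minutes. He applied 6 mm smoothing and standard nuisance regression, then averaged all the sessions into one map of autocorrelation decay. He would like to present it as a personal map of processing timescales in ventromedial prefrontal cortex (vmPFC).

In smoothed, conventionally denoised 3T images, the vmPFC voxels with the poorest signal tend to stay autocorrelated the longest. One untested explanation is that smoothing removes much of the fast thermal noise while sparing slow fluctuations from breathing and movement near the sinuses. Averaging sessions will not cure this, since the volunteer brings the same sinuses to every visit. I would ask for the following revision.

1. Split the sessions by scanner. For every run, divide each voxel's pre-denoising mean by its temporal standard deviation to obtain temporal signal-to-noise ratio (tSNR).
2. Follow each autocorrelation for about 100 seconds, going longer if it has not leveled off.
3. Fit a·exp(−bt) + c and record the time to reach 0.1, which is ln[a/(0.1 − c)]/b. Mark fits with c ≥ 0.1 as never crossing, and confirm that other cutoffs tell a similar story.
4. For each scanner separately, average the maps, plot decay time against tSNR, and keep the residuals from a regression on tSNR. This could change the picture substantially, as the two may share around half their variance.
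5. Correlate the two residual maps. Only features found in both should be presented as reproducible. Even these may not be neural, particularly when both maps come from one head.
6. Compare the median curve in vmPFC with that of a sensory region with strong signal, both before and after matching voxels on tSNR. Emphasize their order, because vmPFC durations can differ about twofold between acquisitions.

Not every lab finds this dependence, so his own plots must settle whether it applies. He should redraw them with less smoothing and with stronger high-pass filtering, bearing in mind that the filter also discards slow responses to the story.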